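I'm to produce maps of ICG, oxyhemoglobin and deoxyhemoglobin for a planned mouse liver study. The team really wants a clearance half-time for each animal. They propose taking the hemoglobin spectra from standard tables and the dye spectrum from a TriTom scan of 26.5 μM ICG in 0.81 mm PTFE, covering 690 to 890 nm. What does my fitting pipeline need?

Every half-time depends on the dye spectrum, since a wrong one lets the fit trade signal between ICG and hemoglobin. The proposed source is the weak point. In that tubing ICG appears as a ring, its two bands draw closer in height, and its spectrum falls roughly 20 nm to the red of the cuvette measurement.

Before coding, I'll request one scan of matching tubes containing ICG, 99.2 mM copper sulfate, nickel sulfate and water. I need the absorbers at peak optical density 1 per centimeter, along with their cuvette spectra, A(λ). I'll compare cross-sections, extract background-subtracted tube means, S(λ), and apply P(λ) = S(λ) × A_copper(λ) / S_copper(λ). Nickel agreeing with its absorbance while ICG disagrees would place the trouble in the dye sample.

That wouldn't tell me how protein-bound ICG behaves in a mouse, so sliding the curve back 20 nm is no answer. On that result, I'll keep the scanner's calibration, reject the tube curve, and start from an ICG-in-plasma spectrum, checking the fit residuals before calculating clearance.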